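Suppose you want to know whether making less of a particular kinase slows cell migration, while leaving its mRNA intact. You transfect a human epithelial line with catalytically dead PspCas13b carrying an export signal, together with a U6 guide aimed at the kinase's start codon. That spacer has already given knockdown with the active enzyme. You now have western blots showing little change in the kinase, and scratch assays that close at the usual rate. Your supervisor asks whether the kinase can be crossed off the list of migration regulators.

You cannot cross it off, because you have hardly lowered it. So ask why the block was weak. Ribosomes work in the cytoplasm, and you sent the protein there. But where is the guide? Made from U6, it is mostly still in the nucleus, and that holds for Cas13b too, however routinely people pair the two. Nor does the earlier knockdown settle things. A cut destroys a message once, whereas a blocker has to keep occupying it.

The remedy is to express the guide from a U1 cassette, so that it is capped and shipped out. Let us build one from left to right. Take about 400 base pairs of the human U1 promoter. Begin transcription on an adenosine, since guanosine does less well and pyrimidines blur the start. Where the snRNA body used to be, write your 30-nucleotide spacer and then the direct repeat. Leave no stem-loop 4 and no Sm site. Remember that the Sm site is how U1 normally gets back into the nucleus. Preserve the native downstream region, roughly ten nucleotides, and close with the U1 3′ box, which handles end processing without a terminator or polyadenylation signal.

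Now use the same dead protein, free of nuclear localisation signals, and the same validated spacer. Set up four conditions: targeting and non-targeting guides under U1, and that pair again under U6. Compare the kinase level within each pair. If you want to see the guide, do RNA FISH with Cas13 present, as the unbound guide seems short-lived.

Most of what we know here comes from transiently expressed reporters, so your blot has to show that it works on this endogenous message. Once the kinase has clearly fallen, and qPCR shows its mRNA is preserved, repeat the scratch assay. Only then does migration tell you something about the kinase.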